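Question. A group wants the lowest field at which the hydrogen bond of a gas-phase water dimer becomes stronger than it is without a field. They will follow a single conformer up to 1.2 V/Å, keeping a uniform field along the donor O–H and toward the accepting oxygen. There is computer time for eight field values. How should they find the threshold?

Model answer. A threshold is being sought for a property that has several familiar stand-ins. Each stand-in has its own response to the driving force, and may start moving before or after the property does. Choosing one can therefore decide where the threshold seems to lie.

For this dimer the directions are known. The H···O distance barely responds until about 2 V/Å, so it would place the onset too late, beyond the whole scan. The donor stretch is already red-shifted at 0.5 V/Å, where binding is marginally weaker, so it would place the onset too early.

The group should define the threshold by binding energy, with the separated molecules experiencing the same field as the pair. A sensible grid is 0, 0.4, 0.5, 0.6, 0.7, 0.8, 1.0 and 1.2 V/Å. At each value, they should optimize the dimer and a dipole-aligned monomer, with automatic reorientation off, and extrapolate CCSD(T) energies to the complete basis set limit. D is twice the monomer energy minus the dimer energy. Reusing the zero-field monomer would inflate it.

Donor O–H shifts, compared with those of isolated water, should corroborate the rise at the upper fields. The threshold to report is the interval in which D first climbs above its zero-field value.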